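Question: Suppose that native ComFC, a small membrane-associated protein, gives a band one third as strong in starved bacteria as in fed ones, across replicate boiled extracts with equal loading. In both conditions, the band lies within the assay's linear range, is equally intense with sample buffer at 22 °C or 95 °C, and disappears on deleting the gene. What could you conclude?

Model answer: Saturation is the usual objection to comparing bands, but these fall within the linear range. The extracts are also heated before measurement, and processing of that kind can selectively deplete sensitive molecules. Boiling can even erase ComFC's signal, although the protein is globular, so a weak band might understate expression.

That explanation requires heated samples to give less signal than unheated ones. Here they give the same, in both fed and starved cells, which is exactly the circumstance in which boiling should be kept. Starved cells contain roughly a third as much ComFC per amount of extract loaded, and the boiled preparation needs no change.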